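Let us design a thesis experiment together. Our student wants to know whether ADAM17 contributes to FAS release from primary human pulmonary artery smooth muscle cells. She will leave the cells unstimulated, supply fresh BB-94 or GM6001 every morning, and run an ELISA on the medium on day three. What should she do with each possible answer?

If a non-toxic dose blocks release strongly, she has good evidence for a metalloproteinase, though she cannot name it. But she should expect a feeble response. In primary human vascular smooth muscle cells, those compounds leave most soluble FAS in place, and yet ADAM17 knockdown lowers it. Stopping at the drugs could cost her a real contributor.

Her next move is therefore genetic. She gives separate cultures one of two independent ADAM17 shRNAs or a non-targeting control. After two days of growth, two of puromycin selection and two of recovery, she confirms depletion on a blot. She then collects medium for 72 hours and measures FAS relative to cell number. It must be the medium, because knockdown does not detectably raise FAS in lysates.

Would success prove that genetics is the better tool, or that ADAM17 cuts FAS? It would prove neither. The compounds could be missing true cleavage, or knockdown could be indirectly reducing spliced or vesicle-borne FAS. If both hairpins lower release, she should retain ADAM17 and examine splice forms, vesicles and rescue next.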